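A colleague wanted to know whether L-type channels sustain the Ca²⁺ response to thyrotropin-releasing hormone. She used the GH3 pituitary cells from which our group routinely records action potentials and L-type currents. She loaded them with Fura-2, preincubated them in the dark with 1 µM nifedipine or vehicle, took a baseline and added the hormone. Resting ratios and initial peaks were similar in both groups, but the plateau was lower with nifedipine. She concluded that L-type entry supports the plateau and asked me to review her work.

These are excitable cells with established L-type currents, so the blocker has a known target and her design is appropriate.

Preincubation becomes a problem in lung fibroblasts and some other non-excitable cells, where nifedipine can itself raise cytosolic Ca²⁺. An unseen rise can lift the baseline or deplete stores, shrinking the agonist response without any channel being blocked. In such cells, one first checks for depolarisation-evoked entry and records the whole drug wash-in. Here, the electrophysiology already shows that the channels work, and a lower plateau is what blocking them should produce. The matching baselines and peaks fit that reading.

She can go ahead with the usual analysis. For each cell, she should subtract the mean pre-hormone 340/380 ratio from the peak and from the plateau, using background-corrected signals and a fixed plateau window. She should then average within each coverslip and compare nifedipine with same-day vehicle, counting coverslips as replicates. If the reduction holds across coverslips, she can report that L-type channels contribute to the plateau.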